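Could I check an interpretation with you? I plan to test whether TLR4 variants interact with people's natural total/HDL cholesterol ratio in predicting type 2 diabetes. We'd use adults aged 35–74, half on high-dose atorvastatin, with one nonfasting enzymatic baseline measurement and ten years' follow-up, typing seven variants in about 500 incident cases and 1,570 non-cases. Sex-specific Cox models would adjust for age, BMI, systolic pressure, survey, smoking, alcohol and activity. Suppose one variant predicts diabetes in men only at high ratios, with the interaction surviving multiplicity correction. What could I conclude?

I first ask whether the measurement captures anyone's natural ratio. Nonfasting sampling shifts total and HDL cholesterol only slightly, and enzymatic assays generally cope unless samples are markedly lipaemic, so neither worries me much.

Atorvastatin matters far more. High doses lower total cholesterol by roughly 35–40% with little HDL change, so a natural ratio of 6 could read below 4. With half the cohort treated, that reshuffles the ranking: many naturally high ratios look low, while high measured ratios disproportionately mark untreated people and poor responders. Atorvastatin also modestly raises diabetes risk and is prescribed to people already at higher risk. Your models omit it, so a genotype effect that varies with treatment could masquerade as a ratio interaction. Multiplicity correction cannot remove that bias.

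I would conclude only that the variant's association with diabetes in men varies with the measured, partly drug-determined ratio. To address the natural ratio, I would use pretreatment lipids if available and model treatment, including its interaction with genotype. Otherwise I would analyse untreated participants separately, accepting selection and lower power, with back-corrected treated values as a sensitivity check. A statin covariate alone would not suffice, and calling the result male-specific requires a direct genotype-by-ratio-by-sex test.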